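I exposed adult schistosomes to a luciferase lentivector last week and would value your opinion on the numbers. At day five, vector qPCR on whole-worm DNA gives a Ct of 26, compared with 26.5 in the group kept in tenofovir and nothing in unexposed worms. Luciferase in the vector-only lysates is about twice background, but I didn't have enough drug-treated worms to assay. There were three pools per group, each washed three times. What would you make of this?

I wouldn't call this transduction yet. Half a cycle is only about 1.4-fold, within ordinary variation between pools, and twice background is too little luciferase to interpret without an inactive-vector comparison. I'd consider three explanations, in this order:

- Much of the DNA may be plasmid carried over from vector production, which can survive washing on the tegument or in the gut. Treat the vector with Benzonase at 50 U/mL for 30 minutes at 37 °C, with 1 to 2 mM magnesium.
- Tenofovir may not have worked, hiding real transduction. It enters cells poorly and needs phosphorylation, which you can't assume is efficient in worms. Switching drugs is no sure fix, since even nevirapine, which needs no activation, can leave the provirus signal unchanged in schistosomula. Whether adults behave the same way is uncertain.
- Your primers may detect short reverse transcripts already present in the virions. If they sit in R/U5, move to a late product.

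The quickest way to separate these is to test your existing DNA for plasmid backbone, such as the ampicillin resistance gene or origin. Run both assays against a transfer plasmid dilution series and normalise to a single-copy worm gene. Backbone copies comparable to or above vector copies point to carryover. A large excess of vector suggests reverse transcription and puts suspicion on the drug or the amplicon.

Next time, I'd run unexposed, vector and heat-inactivated vector (65 °C, two hours) groups. If numbers allow and the vector is HIV-1 based, test drug sensitivity with 10 µM nevirapine from two hours before exposure until harvest. Match the pools for sex and number, and split each homogenate between DNA and luciferase so that every group gives both readings without extra worms. A parallel 293T plate will confirm that vector and drug are active, though not that the drug acts inside worms. Luciferase protein can arrive with the particles, and heating destroys it too, so look for activity that rises with time after washing.

Vector DNA that falls to near background with heating, together with rising luciferase, would convince me even if the drug did nothing. If the DNA responds but the light stays marginal, try a schistosome promoter such as actin. Claiming integration would still require vector-genome junctions.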